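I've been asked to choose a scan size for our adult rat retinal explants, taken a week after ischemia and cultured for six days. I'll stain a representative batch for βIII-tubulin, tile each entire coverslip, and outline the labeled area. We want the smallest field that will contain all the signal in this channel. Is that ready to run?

Missing the outermost growth would be the obvious worry, but I'm tiling whole coverslips. What makes me pause is that a single label defines the measurement, and labels can extend to unintended cells. The neutrophil marker Ly6G also appears on eosinophils in allergic mouse lungs, so its antibody can't be assumed to act on neutrophils alone.

Here, ischemia brings out more Müller cells and astrocytes, some with βIII-tubulin, and their area can be mistaken for axon growth.

That mistake requires me to attribute the signal to axons, though. My question is only how far the stain extends. Glia may well contribute, and the field must contain their signal too. I'll run the plan as written, take the widest outline, and add the usual margin.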